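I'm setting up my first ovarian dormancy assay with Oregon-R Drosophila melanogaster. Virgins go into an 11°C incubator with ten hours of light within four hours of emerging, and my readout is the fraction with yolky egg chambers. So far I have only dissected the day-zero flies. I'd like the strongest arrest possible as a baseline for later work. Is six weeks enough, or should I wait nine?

Yolk incidence rises, falls and rises again under constant cold. Expect it in about half your females at 1–2 weeks, in the fewest around week 3, and in about half at 6–9 weeks, so both your dates probably miss the deepest arrest. Dissect four independent vials of ten at weeks 0, 1, 2, 3, 4, 6 and 9, calling a female positive if any chamber has reached stage 8. If limited to one date, try three weeks, but that timing is a single lab's estimate and needs confirming in your stock.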